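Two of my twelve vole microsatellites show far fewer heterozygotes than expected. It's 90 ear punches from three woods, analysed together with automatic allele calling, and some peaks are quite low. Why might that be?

My best bet is that heterozygotes are being scored as homozygotes at those two loci. Population effects, including inbreeding, would tend to affect most of the twelve. I'd consider these causes, in order:

- The software may be missing weak alleles. Longer alleles often amplify less well and fall below the calling threshold, while alleles one repeat apart can be filtered out as stutter. Inspect the homozygotes by eye, then correct the bins and filters.

- Null alleles may be present, where a primer site mutation stops one copy amplifying. Suspect this if some voles repeatedly fail at that locus but work at the others. Lowering the annealing temperature by 3 to 5 °C may help, but redesigning the primers is the lasting fix.

- Alleles may be dropping out at random because DNA is scarce or poor. Homozygotes will be concentrated in weak samples, and repeats will disagree. Use 10 to 20 ng of clean DNA and amplify the locus alone.

- Pooling the woods can create a deficit if their allele frequencies differ (the Wahlund effect). It should shrink when you test each wood separately.

- A locus may be X-linked, making every male look homozygous. If so, score males as haploid there.

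Start with the checks that cost nothing: review the traces, split the data by sex, and retest Hardy-Weinberg proportions within each wood, correcting for multiple tests. Micro-Checker can help distinguish stutter errors, large allele dropout and nulls. Then rerun about a dozen apparent homozygotes in duplicate, one locus per reaction, alongside two clear heterozygotes. A second allele appearing points to dropout, whereas strong, repeatable single peaks with a persistent deficit point to nulls.

If you can't fix them, estimate null frequencies and corrected FST in FreeNA, and run your analyses with and without the two loci. Ten good loci are usually enough for population structure, and I'd leave the doubtful pair out of any parentage work because they cause false exclusions.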